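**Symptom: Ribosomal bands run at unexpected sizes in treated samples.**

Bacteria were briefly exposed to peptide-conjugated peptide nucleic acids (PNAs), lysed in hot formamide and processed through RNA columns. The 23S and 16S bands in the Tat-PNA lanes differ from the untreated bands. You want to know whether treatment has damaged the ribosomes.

**Likely cause:** Formamide extraction of Tat-PNA-treated cells can create a large shift that survives cleanup. Normal lanes for Tat alone or for 5 μM KFF or RXR conjugates do not exclude this.

**Remedy:** Halve a treated culture. Extract one portion as before, and lyse the other for 5 minutes in room-temperature TE containing 0.5 mg/mL lysozyme. Use matching columns. A shift that scrambled Tat-PNA shares, and that disappears with lysozyme, points to extraction, so switch to lysozyme. Verify each intact conjugate separately in your organism, because the evidence covers only one Salmonella strain.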